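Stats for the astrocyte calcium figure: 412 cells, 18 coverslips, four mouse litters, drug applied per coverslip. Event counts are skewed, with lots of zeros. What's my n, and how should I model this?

Your experimental unit is the coverslip, so n is 18, blocked within four litters. The 412 cells are subsamples. Assuming each litter contributed both conditions, I'd do this:

1. Fit a negative binomial mixed model to the cell counts. In R, use glmmTMB(events ~ drug + litter + (1 | coverslip), family = nbinom2), with unique coverslip IDs and litter as a factor, since four levels estimate a variance poorly. Add offset(log(duration)) if recording lengths differ.

2. Keep the silent cells and check the fit with DHARMa. The negative binomial often accommodates plenty of zeros, so add zero inflation only if you have more than it predicts.

3. Report the rate ratio and 95% confidence interval. Intervals can run narrow with 18 coverslips, so cross-check with a linear model of coverslip means on drug and litter. That's also your fallback if the model won't converge.

4. Plot coverslip means coloured by litter, with cells faint behind, and give all three sample counts in the legend.

Check that the effect points the same way in each litter, because generalising across animals rests on those four. If whole litters received only one condition, your n is effectively four and the result is exploratory.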